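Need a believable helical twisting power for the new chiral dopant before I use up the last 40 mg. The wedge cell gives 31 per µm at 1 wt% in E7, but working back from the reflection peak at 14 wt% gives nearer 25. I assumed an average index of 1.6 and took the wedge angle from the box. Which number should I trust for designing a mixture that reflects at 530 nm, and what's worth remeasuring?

Design with 25, since it was measured near your working concentration, where twisting power often falls below the dilute value. Your figures imply a peak near 457 nm, so 530 nm needs about 12.1 wt%. The assumed index cancels in that scaling.

- Remeasure the wedge angle using laser reflections from an empty cell, as the nominal value may be off. Weighing error also matters at 1 wt%.
- Check the 14 wt% sample for crystals, which would lower the apparent twisting power, and confirm its peak at normal incidence and your working temperature.

If that mixture is uniform, save your dopant by diluting it with 1.6 mg of E7 per 10 mg. Mix above clearing and remeasure, adding a little more E7 if it's still too blue.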